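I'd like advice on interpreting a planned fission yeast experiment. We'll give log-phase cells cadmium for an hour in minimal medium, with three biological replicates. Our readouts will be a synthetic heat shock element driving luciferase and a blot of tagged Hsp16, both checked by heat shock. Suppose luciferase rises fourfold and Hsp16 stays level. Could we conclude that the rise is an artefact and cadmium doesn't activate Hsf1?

You would be giving one assay a veto over a stimulus it has never been shown to detect. Silence counts against a response only if the assay would have seen it, and a regulator's targets needn't all follow every input. Pathways that favour different promoters are one possible reason.

Budding yeast offers a warning. Of reporters strongly induced by heat, HSE-lacZ can reveal peroxide while almost missing starvation, whereas tagged Hsp26 and Btn2 can reveal starvation while almost missing peroxide. Reports from other labs are inconsistent, and none of this establishes what cadmium does in your species. Still, your Hsp16 blot could have such a gap, and you would be throwing away real activation.

Call that outcome a candidate hit. Keep both reporter types and run each through a cadmium dose series and time course, with matched mocks, to learn which responds reproducibly. Then repeat the treatment with the elements in the luciferase promoter mutated. An Hsf1-dependent rise should disappear, whereas one that persists would point to another cause.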